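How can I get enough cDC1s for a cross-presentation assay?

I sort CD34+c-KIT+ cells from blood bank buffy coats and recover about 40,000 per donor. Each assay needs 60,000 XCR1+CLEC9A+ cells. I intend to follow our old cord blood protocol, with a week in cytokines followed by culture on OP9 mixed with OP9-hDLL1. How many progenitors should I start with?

Change the culture first. Buffy coat progenitors are non-mobilized, so they can fail to expand without feeders and grow poorly on OP9-only stroma. Plate them directly, replacing parental OP9 with human bone marrow mesenchymal stromal cells (MSCs). Expect roughly 100-fold expansion, about ten times the live yield on your mixture, and proportionally more cDC1-like cells.

1. Seed 2,250 MSCs (irradiated at 16 Gy) and 750 OP9-hDLL1 (30 Gy) per round-bottom 96-well in IMDM with 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.
2. After 24 hours, rinse gently and add 1,000 progenitors.
3. Supply FLT3L at 100 ng/mL, SCF, TPO and GM-CSF at 5 each, IL-7 at 1 and M-CSF at 0.5.
4. Replace half the medium, with cytokines, every six to seven days. Harvest between days 14 and 21.

Your starting number is 60,000 ÷ (XCR1+CLEC9A+ yield per progenitor × sorting recovery). Measure both in a pilot. Evidence is limited and results vary between labs, so include your old stroma for comparison.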